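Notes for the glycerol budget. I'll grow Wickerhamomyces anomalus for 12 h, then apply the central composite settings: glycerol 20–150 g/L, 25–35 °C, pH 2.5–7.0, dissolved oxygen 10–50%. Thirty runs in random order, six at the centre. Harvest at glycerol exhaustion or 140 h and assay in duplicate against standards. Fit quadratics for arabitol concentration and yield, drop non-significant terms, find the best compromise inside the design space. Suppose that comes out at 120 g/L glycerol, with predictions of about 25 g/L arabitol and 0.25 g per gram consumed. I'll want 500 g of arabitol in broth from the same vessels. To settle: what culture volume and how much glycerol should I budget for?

I need to keep glycerol consumed separate from glycerol supplied. At 25 g/L arabitol and 0.25 g per gram consumed, the yeast uses 100 g/L, leaving about 20 g/L of the initial 120 g/L. That is consistent with a run harvested at 140 h before exhaustion. Dividing 500 g by the yield gives 2.0 kg, but that covers only what the cells consume, and I also have to buy what stays in the broth.

Could I simply start at 100 g/L and avoid the leftover? That would be a different point on the response surface, and since osmotic stress influences polyol production, I couldn't assume the same titre. I'll keep the fitted setting.

My other concern is that a fitted optimum can be somewhat optimistic, especially over such a wide pH range. However, the point lies inside the design space, the two predictions give a sensible mass balance, and I'm using the same vessels, so there is no change of scale to upset oxygen transfer. A titre of 22 g/L, for example, would raise the volume to about 23 L. That calls for a modest reserve, and the first batch will show whether I need it.

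I'll budget 20 L of culture in total and 2.4 kg of pure glycerol, roughly 1.9 L, expecting about 2.0 kg to be consumed and 0.4 kg to remain at 140 h. With a rough 20% contingency, I'll allow for 24 L and 2.9 kg, plus any glycerol used for the inoculum.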